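About 400 micrometres into an anaesthetised adult rat's sensory cortex, slow brain waves flip sign. Lower an electrode that far in a two-week-old and you won't find the flip. The layers are equally thick, but immature currents put it roughly twice as deep. A landmark belongs to the group in which it was measured.

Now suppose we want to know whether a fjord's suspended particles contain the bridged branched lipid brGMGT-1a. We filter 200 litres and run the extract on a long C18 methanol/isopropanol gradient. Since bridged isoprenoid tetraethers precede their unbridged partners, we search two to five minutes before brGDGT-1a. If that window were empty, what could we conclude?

Ask where the window came from. It describes one family and is being applied to another, so it carries along whatever was peculiar to the first. The isoprenoids are our adult rats, and retention time is our depth. We could report an absence after looking in the wrong place.

Here, unlike in the cortex, nobody has established why the groups differ, so you simply have to know this: on such a gradient, brGMGT-1a comes just after brGDGT-1a, as two peaks roughly 0.4 and 0.7 minutes behind it. Our empty window says nothing about its presence. Find brGDGT-1a at m/z 1022.010, extract 1019.994 within 3 ppm, and inspect the following minute, then the whole trace. Confirm each candidate by MS/MS, where the bridge suppresses loss of a whole alkyl chain.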